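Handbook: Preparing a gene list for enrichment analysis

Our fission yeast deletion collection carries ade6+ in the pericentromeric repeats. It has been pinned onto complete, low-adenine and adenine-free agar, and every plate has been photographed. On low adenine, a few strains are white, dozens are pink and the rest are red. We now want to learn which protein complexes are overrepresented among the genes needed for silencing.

1. Grade growth without adenine as strong, intermediate, slightly above wild type or wild type. Enrichment results depend on this input.
2. Submit every gene in the first two grades, with no colour requirement or quota. Colour finds strong defects about equally well, but pink strains can be roughly fourfold poorer in known silencing genes than intermediate growers, diluting real enrichment.
3. Use all scored deletions as the background, since only they could qualify.
4. Compare known-gene fractions by grade for both readouts before interpreting complexes, because evidence for this advantage is limited.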